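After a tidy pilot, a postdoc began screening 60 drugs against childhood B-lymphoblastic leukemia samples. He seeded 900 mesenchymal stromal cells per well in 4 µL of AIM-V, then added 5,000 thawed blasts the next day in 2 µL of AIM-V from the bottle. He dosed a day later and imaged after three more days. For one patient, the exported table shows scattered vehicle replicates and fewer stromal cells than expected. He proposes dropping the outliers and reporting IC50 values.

He should open the images first. Low stromal counts with noisy replicates suggest that the monolayer has detached, which blasts in fresh medium can provoke. If there are extensive holes and clumps, the software has miscounted and trimming outliers will not rescue the IC50 values. That screen needs repeating.

His suspension medium should also change for every future sample, because even aliquots from one patient behave differently and a good pilot guarantees little. Three days before each thaw, he should take separate stromal dishes at around 70% confluence, wash them with PBS and feed them AIM-V. At the thaw, he should collect and centrifuge this medium and use the neat supernatant at once to suspend the blasts. His 2 µL addition to the existing 4 µL then supplies the required third of conditioned medium. His timings can stay.

This should make detachment rarer without evidently shifting drug responses, although the size of the benefit is uncertain. He should compare the two media on several samples and keep inspecting cocultures before dosing and at readout.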